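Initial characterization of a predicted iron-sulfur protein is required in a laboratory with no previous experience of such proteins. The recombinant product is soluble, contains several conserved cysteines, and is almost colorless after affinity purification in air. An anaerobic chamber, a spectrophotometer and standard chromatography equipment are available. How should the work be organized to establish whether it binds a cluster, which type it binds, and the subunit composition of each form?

The most efficient approach is to prepare apo and cluster-loaded protein and compare them anaerobically. Lack of color after aerobic purification is common, because many clusters are destroyed by oxygen.

First, prepare apoprotein by chelation, since adventitious zinc can occupy the site. Brief treatment with EDTA and reductant may not suffice, so incubate overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, then desalt. In the chamber, treat 50 to 100 µM protein with 5 mM DTT for an hour, then slowly add four to six equivalents each of ferrous ammonium sulfate and fresh sodium sulfide. Incubate for two to four hours, centrifuge and gel-filter. Degas buffers and plastics beforehand, and include a protein-free control, because iron sulfide colloids are also brown.

Next, record spectra in sealed cuvettes. A broad band near 400 nm suggests [4Fe-4S], whereas bands near 330, 420 and 460 nm suggest [2Fe-2S]. Measure iron with ferene, sulfide by the methylene blue method, and protein by a calibrated assay, since clusters absorb at 280 nm. Confirm the type through a collaborator by EPR of untreated and dithionite-reduced samples, or Mössbauer spectroscopy if both are silent.

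Determine subunit composition by anaerobic gel filtration of untreated, chelated and loaded protein at matched concentrations in reducing buffer, ideally supported by light scattering or native mass spectrometry, as shape affects elution. A stray metal can bridge cysteines from two chains, so assign an apo dimer only if it survives both cysteine mutation and metal removal verified by elemental analysis.

Finally, because reconstitution can install a non-native cluster, compare with protein purified anaerobically from cells, and test cysteine-to-alanine variants to identify the ligands.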